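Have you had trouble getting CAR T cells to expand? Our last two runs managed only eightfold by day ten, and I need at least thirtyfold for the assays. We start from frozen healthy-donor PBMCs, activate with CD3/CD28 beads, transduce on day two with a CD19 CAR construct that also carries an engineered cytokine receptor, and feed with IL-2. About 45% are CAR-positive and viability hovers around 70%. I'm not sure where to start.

My first suspect is culture conditions, since 70% viability suggests that death is offsetting growth. Thirtyfold by day ten is realistic for healthy donors. I'd check these in order.

1. The cells may be crowded or underfed. Count every two days from day three, dilute to 0.5 million/mL, and stay below about 2 million. Replenish IL-2 at 100 IU/mL for the whole volume.
2. The starting material may be poor. Look for over 85% viability after thawing, rest overnight, and isolate T cells, because monocytes engulf beads. Calculate expansion from the starting CD3 count, as total PBMCs will understate it.
3. Stimulation may be excessive. Use one bead per T cell and remove them around day four or five.
4. Transduction may be toxic, especially if viability falls within 48 hours. Omit polybrene, titrate the virus down, and change the medium the next day.
5. The construct may be harmful through tonic CAR or cytokine receptor signaling. A falling CAR-positive fraction would point here, and weaker receptor expression may help. If the receptor is designed to supply a growth signal, check whether it needs its own ligand.

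One small run should separate these. Grow untransduced, CAR-only and full-construct cells side by side, ideally from two donors, tracking counts, viability and CAR percentage. If all struggle, fix the cells or culture. If both transduced arms struggle, suspect the virus or CAR. If only the full construct does, suspect the added receptor or that virus prep. In that case, one possibility is that the receptor weakens IL-2 signaling by tying up a shared partner, such as the common gamma chain. Check whether phospho-STAT5 after an IL-2 pulse is lower than in CAR-only cells and, if so, whether supplying more of that partner restores it.

If you still fall short, try IL-7 and IL-15 at 5 to 10 ng/mL each in a G-Rex. Meanwhile, starting with four times as many cells would cover your numbers, though I'd want viability above 80% for functional assays.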